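Counting bacteria left in water is meant to show how well a light-activated coating disinfects. Uncoated rough plastic, however, can also deplete them, probably because they stick to it. Using it as the blank gives the coating too little credit.

In flies, a crippled version of a synaptic blocker serves as the control for experiments on nerve branching. It can nudge branching itself, possibly by retaining some function. Both comparators can do part of what the treatment is supposed to do.

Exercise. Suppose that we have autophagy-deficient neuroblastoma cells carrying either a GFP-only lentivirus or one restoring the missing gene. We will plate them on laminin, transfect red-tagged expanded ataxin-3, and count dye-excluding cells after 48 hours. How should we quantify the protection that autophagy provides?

Solution. The obvious references are interventions too, and any injury they share with the test drops out of the comparison. Normal ataxin-3 resembles the crippled blocker, and the tag resembles the uncoated support. If either kills only deficient cells, dividing by it will understate protection.

Control proteins can be selectively toxic in proteostasis-deficient fibroblasts, including the tag alone when a GFP vector is present. In neuroblastoma cells this is only a suspicion. To settle it, give each line reagent without DNA, tag alone, normal ataxin-3 and expanded ataxin-3. Express every viability as a fraction of that line's reagent-only value. Harmless controls should score about one in both lines. If they don't, quantify protection against reagent-only wells and report the controls alongside.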